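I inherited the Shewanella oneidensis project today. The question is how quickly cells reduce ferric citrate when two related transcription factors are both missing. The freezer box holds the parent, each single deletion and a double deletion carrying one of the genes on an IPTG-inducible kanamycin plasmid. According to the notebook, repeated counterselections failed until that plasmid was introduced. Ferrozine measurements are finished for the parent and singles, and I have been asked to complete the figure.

I could simply omit IPTG, but what would that rate mean? Leaky expression might preserve much of the activity, while kanamycin and plasmid carriage could move it in either direction. The notebook only establishes that the double was hard to recover. A crossover bias or mild growth handicap would do that too. I should first find out whether it lives without the plasmid.

I will freeze a reference stock and start four independent cultures in LB with neither kanamycin nor IPTG, plus the parent carrying the same plasmid as a control. Each gets a daily 1:1,000 dilution, roughly ten generations, for several days.

At every passage I will plate for single colonies, replicate them onto agar with and without kanamycin, and save the earliest sensitive ones. PCR must confirm both deletions and absence of the plasmid. Primers internal to the supplied gene will catch a copy surviving elsewhere.

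Then I need genomes for the parent, the plasmid-bearing double and the cured clones. Four clones behaving alike would be false comfort, because all four inherit anything that arose during construction.

If another gene is mutated, I must test it before labeling it a suppressor. I will supply an intact copy to the cured strain, verify expression and follow growth. Poorer growth would suggest suppression, while no change would argue against a loss-of-function suppressor without excluding every contribution. I will also disrupt that gene alone in the parent and check iron reduction. The full genotype goes in the report regardless.

For the figure, I will rerun the plasmid-free parent and singles beside the cured double, without drug or inducer, recording growth as well as ferrous iron.

The support for this route is limited, so my strain could still need its plasmid. If it retains the plasmid while the control readily sheds it, or cured clones are very sick or rely on suppressors, I will withdraw IPTG, quantify residual protein and label those cells depleted.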